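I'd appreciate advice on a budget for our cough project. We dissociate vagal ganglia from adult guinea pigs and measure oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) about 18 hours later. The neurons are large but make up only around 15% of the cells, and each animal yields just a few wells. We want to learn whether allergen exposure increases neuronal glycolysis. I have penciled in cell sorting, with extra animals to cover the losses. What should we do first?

First find out whether you need the sorter. In overnight cultures of adult rat dorsal root ganglia, the non-neuronal majority can supply very little ECAR or OCR, probably because those cells are so small. Assuming that glia must produce much of the acid could cost you animals and large neurons for no gain. That precedent is limited, however, and does not establish the answer for guinea pig vagal cells.

Plate a pilot directly on plastic. Shortly afterward, wash half the wells repeatedly with medium to carry away the loosely attached neurons. Adjust the timing until staining shows few neurons and abundant remaining cells. The next day, give washed and mixed wells identical injections in one run, then fix and count them.

Divide each background-corrected washed rate by that well's non-neuronal count, multiply by the non-neuronal count in mixed wells, and express the result as a fraction of the mixed rate. Do this for resting and stimulated OCR and ECAR. Include exposed animals, since inflammation may activate glia.

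Drop sorting if those fractions cannot plausibly explain your effect. If they can, keep it in the budget.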